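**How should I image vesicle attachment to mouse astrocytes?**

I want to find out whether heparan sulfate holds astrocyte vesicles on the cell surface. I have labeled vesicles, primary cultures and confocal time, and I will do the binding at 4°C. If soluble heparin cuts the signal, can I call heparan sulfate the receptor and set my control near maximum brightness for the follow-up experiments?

**Best answer:** Neither follows from heparin blocking. Vesicle preparations from uninfected Hs27 human fibroblasts bind heparin, and it partly blocks their attachment to Hs27 cells at 4°C. Even so, digesting heparan sulfate off either partner increases that attachment about 2- to 2.5-fold. With a control near maximum brightness, much of such an increase would disappear into saturation.

The rise isn't established for astrocytes. Findings also vary between labs, with heparan sulfate helping attachment in some systems, so determine the direction in your cultures.

Prepare heparinase-treated and mock-treated astrocytes side by side, and verify removal by immunostaining. Chill both, add the same vesicle dose, then wash, fix and image. Choose a gain that keeps the brightest sample unsaturated and can accommodate a several-fold increase as well as a decrease. Hold that gain constant across paired repeats.

Report the heparin result as inhibition by heparin, and base your statement about native heparan sulfate on the digested cells.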